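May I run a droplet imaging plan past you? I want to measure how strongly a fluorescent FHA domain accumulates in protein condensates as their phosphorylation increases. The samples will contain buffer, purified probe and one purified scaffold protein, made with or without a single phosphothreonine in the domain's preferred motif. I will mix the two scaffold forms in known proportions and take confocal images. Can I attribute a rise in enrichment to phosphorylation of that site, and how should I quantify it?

Yes, you can attribute the rise to that site and use an ordinary partitioning analysis.

Target assignment is a problem when an FHA probe meets several phosphoproteins in a cell. In pneumococcus, the signal depends on one substrate, and moving its motif to another protein weakens recruitment without redirecting it. That is why cellular signals are assigned with non-phosphorylatable mutants.

Your samples contain only one phosphosite on one protein. Contacts outside the motif would belong to that same scaffold, and there is no other substrate to prevail through abundance or accessibility. Whatever drives the preference in cells, it cannot change the identity of your target.

1. Prepare mixtures with, for example, 0, 25, 50, 75 and 100 percent phosphorylated scaffold. Keep total scaffold, probe concentration, buffer and temperature constant.
2. Let the droplets form and settle for the same time in each chamber.
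3. Choose laser power and detector gain so that the brightest sample does not saturate, and use those settings throughout.
4. Image through the middle of droplets that are comfortably larger than the optical section.
5. Measure mean intensity inside each droplet, leaving out its edge, and in the nearby dilute phase at the same height.
6. Subtract the detector background from both values and calculate enrichment as (inside intensity − background) / (outside intensity − background).
7. Average the droplets within each preparation, and use independent preparations as your replicates.
8. Plot mean enrichment against the phosphorylated fraction in the mixture. The zero percent sample gives the baseline partitioning of the probe into the scaffold.

Go ahead with the series as designed, and report the increase over that baseline as recruitment dependent on phosphorylation of the scaffold's single site.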